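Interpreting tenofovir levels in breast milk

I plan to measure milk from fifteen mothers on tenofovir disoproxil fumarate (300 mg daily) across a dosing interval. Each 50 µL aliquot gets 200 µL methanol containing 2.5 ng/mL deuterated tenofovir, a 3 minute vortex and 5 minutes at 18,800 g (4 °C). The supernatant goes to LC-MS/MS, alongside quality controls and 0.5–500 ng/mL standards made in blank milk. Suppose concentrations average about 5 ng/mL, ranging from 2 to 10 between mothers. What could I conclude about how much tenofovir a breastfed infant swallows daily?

Methanol precipitation is chiefly a plasma method, and it relies on the drug remaining dissolved while protein is removed. Milk contains more fat and has casein micelles, so tenofovir could conceivably be lost in the pellet. However, milk has much less total protein than plasma, and tenofovir is small, very polar and barely protein bound. The deuterated standard corrects for losses after mixing, while standards prepared in milk share the same extraction. Only drug bound differently in real samples would escape correction, and half would have to be hidden to double the estimate. That is implausible here. The expected concentrations also lie at least fourfold above the lowest standard.

Taking 5 ng/mL as the average over the dosing interval, and assuming a typical intake of 150 mL/kg/day, an exclusively breastfed infant swallows roughly 0.75 µg/kg/day, ranging from 0.3 to 1.5 between mothers. For a 5 kg infant, this is about 4 µg daily, with a range of 1.5 to 7.5 µg. The maternal dose equals about 136 mg of tenofovir, or roughly 2 mg/kg/day, so the infant receives around 0.04% of the weight-adjusted dose. The amount swallowed is therefore very small, and the amount absorbed should be smaller still, because tenofovir itself has poor oral bioavailability.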